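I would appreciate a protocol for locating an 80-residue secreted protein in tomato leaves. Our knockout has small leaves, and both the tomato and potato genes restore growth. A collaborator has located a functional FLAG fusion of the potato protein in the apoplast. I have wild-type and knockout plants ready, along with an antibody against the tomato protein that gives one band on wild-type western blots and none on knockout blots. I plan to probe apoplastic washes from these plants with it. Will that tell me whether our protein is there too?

Yes, that is a sound plan. The potato result could mislead you if you copied its tag onto the tomato protein and assumed activity would survive, since interchangeable orthologs need not tolerate the same insertion. You are detecting the endogenous, untagged protein, so that question does not arise. Use the usual infiltration and centrifugation procedure.

1. Harvest leaflets of matched age from at least three plants of each genotype. Rinse the cut ends, blot them dry and weigh the leaflets. Reserve some tissue for a total extract.
2. Submerge the rest in cold infiltration buffer containing protease inhibitors. Apply a gentle vacuum and release it slowly, repeating until the tissue is evenly dark.
3. Dry the surfaces, roll the leaflets loosely in laboratory film, and place them in a syringe barrel inside a collection tube.
4. Spin at about 1,000 × g for 10 minutes at 4 °C. Record the recovered volume and keep the fluid on ice. Green fluid indicates damage, so repeat more gently if you see it.
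5. Extract protein from the washed leaflets and the reserved tissue.
6. Run known proportions of total extract, wash and washed tissue on a Tricine gel. Transfer to a 0.2 µm membrane, keeping the transfer short enough to retain a small protein.
7. Probe with your antibody, using the knockout fractions as specificity controls. Also probe for a known apoplastic protein to confirm recovery, and assay a cytosolic enzyme to estimate cell rupture.
8. Using unsaturated signals, calculate the share of your protein recovered in the wash and compare it with the share of the cytosolic marker.

Consistent enrichment well above that marker supports an apoplastic location. If the wash is negative, try a higher-salt buffer with the same leakage controls, because a secreted protein may remain bound to the wall.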